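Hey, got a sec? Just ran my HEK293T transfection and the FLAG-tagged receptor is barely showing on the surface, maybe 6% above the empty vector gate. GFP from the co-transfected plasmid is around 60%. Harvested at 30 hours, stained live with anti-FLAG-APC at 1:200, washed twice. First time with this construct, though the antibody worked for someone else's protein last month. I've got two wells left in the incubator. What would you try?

I'd use one well to compare surface and total FLAG today, and leave the other until 48 hours. With 60% GFP the transfection worked, so my best bet is that the receptor isn't reaching the surface well or its tag isn't accessible.

Check the map first. FLAG must be extracellular, and if there's a cleaved signal peptide, it must sit after the cleavage site. Also, if you harvested with trypsin, suspect that first, because it can cut FLAG off.

Lift the well with PBS and 2 to 5 mM EDTA. Stain half live for 30 minutes on ice, trying both 1:50 and 1:200. Fix the rest in 4% paraformaldehyde for 10 minutes and stain in 0.1% saponin. Gate on GFP-positive cells, and include empty vector or untransfected cells for both stains, plus your colleague's construct if it's available.

- If surface staining recovers, it was the harvest or antibody concentration, and you can carry on with the new conditions.
- If only permeabilised cells are bright, and the tag should face outward, the receptor is probably retained inside. Check whether it needs a partner that 293T cells lack, such as DAP12, DAP10 or FcR gamma, and co-transfect that at 1:1. Otherwise, try a proven signal peptide or a day at 30 to 32°C to help folding.
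- If both are dim, suspect poor expression or a lost tag. Sequence the whole plasmid to check the frame, Kozak sequence and promoter, and use the last well for an anti-FLAG western. Heat that sample at only 37°C if it's a multipass protein, since boiling can aggregate it.

Look at the histogram as well as the percentage, because a small shift of the whole population can read as 6% positive. An antibody against the receptor's own ectodomain is the best fallback, as it bypasses the tag entirely.

For the next transfection, use about nine parts receptor plasmid to one part GFP, so that green cells are very likely to carry both.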